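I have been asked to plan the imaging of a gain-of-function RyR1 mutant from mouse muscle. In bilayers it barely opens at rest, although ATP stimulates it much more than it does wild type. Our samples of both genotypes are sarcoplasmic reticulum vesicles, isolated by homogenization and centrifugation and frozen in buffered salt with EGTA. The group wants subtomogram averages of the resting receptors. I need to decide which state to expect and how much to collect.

A sensitized mutant makes me pause, because solubilization in CHAPS with lipid can act as an activator. Such a mutant can then be mostly open without agonists while wild type stays closed. For that preparation, I would base my forecast on the ATP response.

These receptors, however, are still in their own membrane and have never met detergent. That push toward opening is absent, and the buffer supplies no agonist. The resting recordings are the relevant guide, so I will plan for mostly closed channels in both samples.

I will freeze and process the two genotypes alike, then count usable receptors in a few pilot tomograms. The number of tomograms needed is N/(p × f), where N is my particle target, p is usable particles per tomogram, and f is the closed fraction, which I expect to be near one. I will confirm the state from the pore if resolution permits and compare the two averages directly. There is no reason to book extra sessions to hunt for a rare closed class.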